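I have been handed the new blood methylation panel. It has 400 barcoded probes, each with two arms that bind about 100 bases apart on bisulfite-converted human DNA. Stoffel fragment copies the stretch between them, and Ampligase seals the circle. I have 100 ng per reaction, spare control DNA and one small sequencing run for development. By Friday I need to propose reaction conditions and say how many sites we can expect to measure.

My instinct is to set dNTPs above the polymerase's Km, but faster synthesis need not give more correct circles. Empty and chimeric products compete, and even 500 nM can leave few inserts.

Would low concentrations run out? Demand is genome copies × targets × gap length, so 30,000 × 400 × 100 comes to about 2 fmol. A 25 µL reaction at 5 nM holds 125 fmol, which is plenty.

I will start at 50 nM and fill for 16 hours at 50 °C, since short or hot fills tend to lose inserts. The evidence is thin and other labs' results are mixed, so I will check the whole panel at 5, 50 and 500 nM, each at 50 and 53 °C.

Empty circles add to library concentration, so I must sequence all six. Among conditions with high insert fractions, I will take the one bringing the most targets to 20 reads.

My proposal will budget for about 200 usable targets from this unbalanced pool. If every site matters, I will suggest multiplex amplicons.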